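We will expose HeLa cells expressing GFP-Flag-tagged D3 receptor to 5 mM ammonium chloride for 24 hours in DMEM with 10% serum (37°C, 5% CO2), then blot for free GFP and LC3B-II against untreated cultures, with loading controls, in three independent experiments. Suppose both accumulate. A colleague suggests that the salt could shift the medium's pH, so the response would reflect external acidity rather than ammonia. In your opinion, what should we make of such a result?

Your colleague's suggestion can be sized up from the buffering. Ammonium has a pKa near 9, so only roughly 2–3% dissociates at culture pH, releasing about 0.1–0.15 mM acid. Standard DMEM contains 44 mM bicarbonate, held against 5% CO2, so the shift would be negligible. Even if all 5 mM surrendered its proton, the pH would fall by only about 0.05 units, well short of the several tenths likely needed to affect these markers.

The more relevant question is whether accumulation means more delivery to lysosomes or slower clearance. Ammonia crosses membranes and becomes protonated in acidic compartments, raising their pH. LC3B-II then persists, and partial inhibition can still allow the receptor fusion to be cleaved while sparing the relatively resistant GFP fragment. Increased delivery could contribute, but is not needed to explain either band.

I would read the result as a real response to ammonia/ammonium, most likely reflecting impaired lysosomal degradation and altered receptor turnover. External acidity is not a credible explanation here, and a pH reading of equilibrated medium would document that. If you also want to claim autophagy induction, compare both conditions with and without saturating bafilomycin A1 during the last few hours.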